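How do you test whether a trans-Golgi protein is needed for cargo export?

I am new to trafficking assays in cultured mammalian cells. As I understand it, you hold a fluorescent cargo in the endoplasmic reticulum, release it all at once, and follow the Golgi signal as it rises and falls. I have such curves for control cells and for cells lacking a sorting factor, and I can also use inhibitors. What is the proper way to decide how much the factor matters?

Best answer: Measure export both with and without microtubules, and look at what carries the cargo. A falling Golgi signal only tells you that cargo left. When AP-1 or BIG1/2 is missing, tubules drawn out along microtubules can remove it, apparently without sorting, and a serious defect can look mild or absent.

Start with four groups: control and perturbed cells, each with and without nocodazole. Give 10 µM from four hours before release until imaging ends. You should see dispersed stacks and continued export in controls.

If your target is BIG1/2, work in cells carrying GBF1-M832L so that the Golgi survives brefeldin A. Add that drug at 10 µM, at release or five minutes afterward, in the presence of cycloheximide. Include a 60-minute washout group, in which export should restart despite nocodazole. Back this up by knockdown, expecting only a delay.

Film for two hours and measure cargo within all marker-defined stacks. Quantify arrival too, because slow filling can masquerade as slow emptying. Fit the falling phase to F(t) = A·exp(−t/τ) + C, starting at the peak, or at the post-washout peak where relevant. When nothing leaves, state the retained fraction instead.

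The decisive comparison is τ(perturbed)/τ(control) with nocodazole versus without it, repeated in independent experiments. A greater ratio with the drug suggests that a microtubule-dependent route was covering for the factor.

Next, inspect cells with intact microtubules for surplus tubules. Release a normally separate second cargo, such as the cation-dependent mannose 6-phosphate receptor alongside a GPI-anchored protein. Shared tubules suggest failed sorting even at normal speed. Use Rab11 and high-resolution imaging to distinguish retention in the Golgi from retention in attached endosomes.

This establishes a role in microtubule-independent export without quantifying the factor's normal contribution. Support comes mostly from HeLa cells, and little of it concerns mixing, so check both in your system.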